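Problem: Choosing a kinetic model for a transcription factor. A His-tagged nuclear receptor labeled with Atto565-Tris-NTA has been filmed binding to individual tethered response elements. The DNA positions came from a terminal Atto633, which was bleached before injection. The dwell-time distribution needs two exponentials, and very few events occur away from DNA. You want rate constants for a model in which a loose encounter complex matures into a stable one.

The bleached Atto633 is still attached at every position you scored. The intact dye has been reported to attract Atto565-Tris-NTA, so one kinetic component could reflect label sticking. A clean surrounding surface cannot exclude this, because such events occur exactly where the DNA is.

Remove the dye before assigning states. Remake the template with a unique restriction site, such as NdeI, about six bases from the labeled primer's 5′ end, leaving the receptor's footprint and flanks on the biotinylated side. Map DNA and fiducial beads under weak illumination. Digest in the dark without moving the stage, using a time established from spot loss against a no-enzyme control. Wash thoroughly, correct drift, and discard positions that remain bright. Then inject receptor and collect new dwell times at the saved coordinates.

The reported interaction is qualitative, and its persistence after bleaching is unknown. Test it by comparing cut and uncut mutant DNA with labeled receptor and with free label. If they behave alike, keep your original data. Otherwise, fit only the cut templates, and consider two states only if both components survive.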